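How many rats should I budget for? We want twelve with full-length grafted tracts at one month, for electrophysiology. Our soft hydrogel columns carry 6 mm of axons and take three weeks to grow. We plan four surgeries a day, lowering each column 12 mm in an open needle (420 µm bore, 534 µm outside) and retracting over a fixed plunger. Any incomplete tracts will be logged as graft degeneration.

Your number depends on how many start out whole, and your plan sends a compressible object down in a tube that is blocked behind and open in front. Such a tube can gather up what it passes through, leaving the object less and less room.

Brain tissue can enter even a 420 µm bore in this way, compacting the graft before you begin to release it. You would log those tracts as degeneration, overstate biological loss, and buy extra animals to cover avoidable damage. Nobody has a reliable rate for it, so I can't offer a correction factor.

Change the delivery before fixing the budget. Sheathe the loaded needle in about 20 mm of sterile polyurethane tubing, 559 µm inside, whose end has been heat-sealed, trimmed to 0.5 mm and slit three times lengthwise. Practise in gel first. At depth, immobilise the needle, pull the sheath up to break the seal, and withdraw both while a separate arm holds the plunger.

Even then, expect only about half to have full-length axons at a month. That estimate is thin, so treat twenty-four rats as a starting figure. Add a few for immediate euthanasia, allow about a week per antibody step for their 2 mm slabs, and confirm intact sheathed delivery before booking the main cohort.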